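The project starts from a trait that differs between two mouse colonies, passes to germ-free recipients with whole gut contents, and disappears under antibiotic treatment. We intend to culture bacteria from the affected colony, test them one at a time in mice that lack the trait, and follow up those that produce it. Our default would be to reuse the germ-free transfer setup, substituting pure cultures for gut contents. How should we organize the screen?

I would change the recipients. Success with whole contents does not guarantee that germ-free mice will reveal an active isolate. In mouse malaria, Bacteroides isolates that fail in germ-free or untreated other-vendor animals restore susceptibility in the affected colony after vancomycin. Whether your trait behaves likewise needs checking, but the risk is that you discard the organisms you want.

First confirm that your antibiotic depletes the candidates as well as abolishing the trait. If so, treat mice from the affected colony, withdraw the drug, and return one isolate to each group. The malaria protocol offers a template. It uses 0.25 g/L vancomycin in drinking water for two weeks, refreshed weekly, followed by eight daily gavages of 200 µL. Each day's inoculum comes from 10 mL of 48-hour anaerobic culture resuspended in 1 mL of saline.

Measure the trait against untreated and antibiotic-only mice from that colony, checking that it stays suppressed in the latter. Advance the isolates that restore it, and never reject one on a germ-free failure alone.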